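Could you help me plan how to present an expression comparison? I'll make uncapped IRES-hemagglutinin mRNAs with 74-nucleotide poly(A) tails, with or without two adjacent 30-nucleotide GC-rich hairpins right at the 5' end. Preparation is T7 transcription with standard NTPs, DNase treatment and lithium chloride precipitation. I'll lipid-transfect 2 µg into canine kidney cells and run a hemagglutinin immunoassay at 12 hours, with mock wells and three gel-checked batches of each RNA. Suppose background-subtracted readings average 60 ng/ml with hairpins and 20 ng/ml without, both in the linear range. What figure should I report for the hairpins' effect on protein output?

Let's follow the RNA from tube to reading. The hairpins add 60 nucleotides to roughly 2,400, so equal masses differ in copy number by only about 2 to 3%. GC-rich structure could increase abortive transcription, but lithium chloride leaves most tiny products and free nucleotides behind, and our gels would reveal major truncation. Both long RNAs should precipitate and enter lipid complexes similarly.

Inside the cell, each is translated or degraded. Could the 5' triphosphate trigger RIG-I and suppress translation? It could, and end structure may alter that sensing. But both RNAs carry triphosphate, and any difference the hairpins cause in sensing or survival belongs to their net effect. To create a false threefold gain, we would need a large, unrelated contaminant difference recurring across three matched batches, which is unlikely.

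Finally, some hemagglutinin stays in membranes or is lost during sampling. The protein is identical in both arms, so we should recover about the same fraction, which cancels in the ratio.

We can therefore report 60/20, a threefold output or 200% increase, with the batch values shown. We should describe it as hemagglutinin measured at 12 hours per 2 µg of transfected RNA in these cells, without assigning a mechanism.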